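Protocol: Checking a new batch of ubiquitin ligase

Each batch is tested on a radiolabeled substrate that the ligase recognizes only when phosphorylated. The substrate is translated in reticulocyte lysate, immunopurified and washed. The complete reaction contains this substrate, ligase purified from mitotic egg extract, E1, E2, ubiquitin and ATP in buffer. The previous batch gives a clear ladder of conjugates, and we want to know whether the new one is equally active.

The usual approach is to use translated substrate without removing its phosphates, which can mislead in whole mitotic extract. There, phosphates acquired in the lysate can hasten conversion to a hyperphosphorylated form that escapes degradation, so a phosphatase-treated portion is needed for comparison. This reaction contains only purified components, with no whole extract to drive that conversion. Proceed with untreated substrate. Stripping it could remove phosphates that the ligase needs and that the mixture cannot restore.

1. Divide one substrate preparation among all tubes, so that its phosphorylation is identical throughout.
2. Set up equal amounts of old and new ligase, plus a tube without ligase to measure background.
3. Start the reactions with ATP and incubate them together, so that timing and temperature match.
4. Stop samples in SDS buffer at several early times, because late endpoints can conceal differences in rate.
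5. Run a gel and divide conjugate signal by total lane signal to correct for loading.
6. Subtract background and compare initial rates. Accept the batch if they agree within normal replicate variation.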